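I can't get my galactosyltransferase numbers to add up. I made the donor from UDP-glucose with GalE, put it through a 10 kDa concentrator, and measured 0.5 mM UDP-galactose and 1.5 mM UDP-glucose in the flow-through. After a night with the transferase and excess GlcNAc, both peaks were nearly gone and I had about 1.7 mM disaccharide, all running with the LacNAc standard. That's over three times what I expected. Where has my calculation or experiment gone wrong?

Your arithmetic is probably fine. Making 1.7 mM product from 2 mM total nucleotide sugar suggests an epimerase was replenishing UDP-galactose overnight. There are three candidates:

1. GalE got through the concentrator. Traces can pass despite the nominal cutoff and are enough overnight. Spike the flow-through with UDP-glucose and see whether UDP-galactose rises overnight. If so, try brief heating at neutral pH or chloroform extraction, then repeat the spike test and check that the UDP-sugars survived.
2. Your transferase contains host GalE. Incubate it with pure UDP-glucose without acceptor, and repurify it if UDP-galactose appears.
3. The transferase also transfers glucose, giving a product that runs with LacNAc. That product would resist β-galactosidase, and you would need shorter incubations or purer donor.

Run all three checks together. If it is all LacNAc, you have a useful coupled synthesis, but use commercial UDP-galactose for quantitative work.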